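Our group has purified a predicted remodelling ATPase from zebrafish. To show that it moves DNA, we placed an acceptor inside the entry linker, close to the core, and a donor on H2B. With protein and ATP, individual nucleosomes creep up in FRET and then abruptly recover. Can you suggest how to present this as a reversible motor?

That claim needs two controls. First, omit ATP, and separately substitute a non-hydrolysable analogue. A bound enzyme can generate around half the climb and recover as frequently, so only behaviour beyond those controls supports motor activity.

Second, remodel labelled and otherwise identical unlabelled nucleosomes side by side, run a native gel, and compare product as a fraction of total nucleosome signal. Weaker sliding with the label means recoveries could be aborted attempts to pull the dye into the core. This effect is not established across enzymes and labs disagree, so verify it with yours.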